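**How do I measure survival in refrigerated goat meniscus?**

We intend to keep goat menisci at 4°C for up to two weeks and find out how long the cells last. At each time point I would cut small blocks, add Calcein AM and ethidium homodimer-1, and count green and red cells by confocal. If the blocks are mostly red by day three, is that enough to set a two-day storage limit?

**Best answer:** Only if fresh meniscus reads high by the same procedure. In bovine disc outer annulus, direct staining misses most living cells but still labels damaged ones, so healthy tissue scores as almost entirely dead. Collagenase pretreatment corrects that in the disc. Whether goat meniscus needs it is unsettled, so begin with tissue from the day of slaughter, which you can expect to be mostly alive.

Cut 3–5 mm blocks from each zone. Stain half directly, and give the others 1 mg/mL Collagenase P in serum-free high-glucose DMEM for an hour at 37°C before staining. Digest and stain killed blocks too. Prepare those beforehand with two rounds of liquid nitrogen freezing and 37°C thawing, then 24 hours in 15 mL PBS at 56°C.

Two high fresh readings mean you can omit the enzyme, while two low ones call for MTT/DAPI to separate damage from failed staining. If meniscus behaves like annulus, only the digested fresh blocks will read high, with the killed blocks near zero. In that case, digest at every time point and set your storage limit from those counts.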